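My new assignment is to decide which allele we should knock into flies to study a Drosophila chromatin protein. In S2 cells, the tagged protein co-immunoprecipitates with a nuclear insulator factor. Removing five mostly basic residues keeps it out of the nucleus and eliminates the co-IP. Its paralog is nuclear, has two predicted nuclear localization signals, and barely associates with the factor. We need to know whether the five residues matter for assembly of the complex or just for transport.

The deletion changes location and possibly binding at once, so I need to pull those apart. I could tack a viral localization signal onto it, but what would a restored band mean? Either the motif was only for transport, or the new basic patch is doing its binding work. Moving the patch far away would not settle which. Turning all five residues into alanines gets me nowhere either, as that kills import and demands the same rescue.

The useful construct keeps native import working. First I will check that this is a classical monopartite signal and locate its four-residue core. For a bipartite or unusual signal, I would have to find the tolerant positions before going on. In the classical core, importin needs basic residues first, second and fourth, so the third is my target.

Next I will make two single substitutions there, without any added signal. One will be alanine. For the milder one, I will look to the third residues of the paralog's signals. I will stain cells to establish that each mutant is nuclear, then run their co-IPs with wild type and the deletion, checking that inputs are comparable.

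Last comes the reverse test. I will rewrite each of the paralog's two signals as our motif, in separate constructs, confirm unchanged localization, and test for association. Both need trying, because an adjacent fold might hide one. Even a modest gain would be supportive, but two blanks would tell me little.

If a point mutant is nuclear and drops the insulator factor, the motif contributes beyond transport, and that is my candidate allele. If both hold on to it, I can say only that those substitutions are tolerated. The basic residues might still have two jobs.

I should remember that mimicry by an added signal is a hypothesis, and that how often rescues deceive is unknown. Overexpression co-IPs also cannot show direct contact, and only the flies can tell us whether this matters in the animal.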